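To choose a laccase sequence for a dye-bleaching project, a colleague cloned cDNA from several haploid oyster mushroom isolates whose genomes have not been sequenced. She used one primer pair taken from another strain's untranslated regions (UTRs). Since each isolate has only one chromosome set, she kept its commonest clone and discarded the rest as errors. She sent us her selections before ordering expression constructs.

Every selection depends on one forward primer borrowed from another strain. Haploids can still carry duplicated first exons, and differing 5′ UTRs can make their transcripts amplify very unevenly. A discarded clone might represent the main message.

Before ordering, she should amplify every isolate using two non-overlapping forward primers, one close to the start codon and one earlier in the UTR, in separate reactions sharing her reverse primer. If the clone sets disagree or another form recurs, she should sequence the gene and its upstream DNA to identify each form's source.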